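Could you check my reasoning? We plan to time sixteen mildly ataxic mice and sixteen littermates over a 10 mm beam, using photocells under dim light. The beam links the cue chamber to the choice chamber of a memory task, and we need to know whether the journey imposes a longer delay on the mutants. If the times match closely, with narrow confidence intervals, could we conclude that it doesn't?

Recording only when an impaired animal arrives does give me pause, because another way of getting there can conceal the loss of the usual one. Poorly coordinated mice sometimes crawl as quickly as controls walk. Reports are mixed, so someone assessing coordination should check their own line, sorting trials into walks, crawls and failures across several diameters before reading times or slips.

That error, however, requires time to be standing in for skill. You are asking about the delay itself. Your mutants may well crawl, but five seconds of crawling postpones the choice exactly as long as five seconds of walking. So yes, you could draw that conclusion. Use the photocells as planned, and report the difference in delay with its confidence interval.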